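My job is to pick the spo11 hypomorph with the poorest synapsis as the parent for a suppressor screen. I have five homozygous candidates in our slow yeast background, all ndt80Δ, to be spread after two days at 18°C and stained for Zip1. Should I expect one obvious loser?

I'd be judging efficiency after giving everyone ample time, and slow processes close the gap when faster ones have already finished. Weak T cell receptors do this: overnight, their cells display as much of an activation marker as cells with strong receptors, despite trailing at four hours.

Here the arrest supplies the time, probably for extra breaks. It can lift a severe allele from rare partial synapsis to some complex in nearly all nuclei, yet barely move another. So I may see an obvious loser that is merely the allele least helped by waiting.

I'll compare NDT80 versions instead, all at 18°C, piloting around 30 hours to find each prophase peak. Red1 staining will match the stages, and I'll choose the parent after scoring Zip1 in at least 100 Red1-positive nuclei per strain.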